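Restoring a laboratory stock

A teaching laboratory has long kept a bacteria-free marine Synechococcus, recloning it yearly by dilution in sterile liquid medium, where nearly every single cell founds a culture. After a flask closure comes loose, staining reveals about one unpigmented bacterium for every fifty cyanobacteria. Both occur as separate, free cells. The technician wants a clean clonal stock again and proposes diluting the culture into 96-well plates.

Liquid dilution is appropriate here. It fails when isolated cyanobacteria depend on heterotrophs, because wells that lose the contaminants also lose the support needed for growth. Such strains can be spotted and dried on a 0.2 µm membrane above living helper bacteria. This strain, however, routinely grows from one cell in sterile medium, so there is no dependence to accommodate.

Dilute an exponentially growing culture to a mean of λ = 0.2 cyanobacteria per well, and incubate it under its normal conditions. With full recovery, the fraction of wells that grow should be 1 − exp(−λ), or about 18%. Roughly nine in ten of those will have received just one cyanobacterium. The mean contaminant input is 0.2 divided by 50, or 0.004 per well, so almost every well should begin free of other bacteria.

Test several pigmented wells by inoculating marine broth and by looking for SYBR-stained cells without chlorophyll. A second dilution round makes single-cell descent more secure. Expand a clean line and confirm its purity again before replacing the stock.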